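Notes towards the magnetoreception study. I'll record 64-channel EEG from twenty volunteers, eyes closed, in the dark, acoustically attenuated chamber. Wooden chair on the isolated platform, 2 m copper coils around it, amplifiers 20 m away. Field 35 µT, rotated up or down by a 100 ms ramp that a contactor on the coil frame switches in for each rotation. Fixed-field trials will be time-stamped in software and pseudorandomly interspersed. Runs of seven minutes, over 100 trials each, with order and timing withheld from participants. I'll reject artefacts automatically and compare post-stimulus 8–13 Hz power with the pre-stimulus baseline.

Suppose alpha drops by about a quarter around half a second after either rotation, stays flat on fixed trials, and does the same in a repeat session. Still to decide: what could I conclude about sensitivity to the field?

The obvious reading is that the brain detects the rotation, since alpha falls reproducibly, only on rotation trials, in people who don't know the schedule.

But does anything else happen only on those trials? The contactor does. It sits on the coil frame, roughly a metre or two from the participant, and contactors click. The chamber excludes outside noise, making an inside click easier to hear, and the platform won't stop airborne sound. Fixed trials are just software time stamps, so they are silent. An unpredictable sound can readily suppress eyes-closed alpha by this much within half a second, for either rotation and again in a repeat session.

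I need silent electronic switching outside the chamber. I also need double-wound coils for sham trials, with identical switching and ramps but opposed currents that cancel the field change. Firing the contactor with the coils disconnected would be a quick first check.

As designed, the result would not establish field sensitivity, because the click could explain all of it. I'll fix the switching before recording anyone.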